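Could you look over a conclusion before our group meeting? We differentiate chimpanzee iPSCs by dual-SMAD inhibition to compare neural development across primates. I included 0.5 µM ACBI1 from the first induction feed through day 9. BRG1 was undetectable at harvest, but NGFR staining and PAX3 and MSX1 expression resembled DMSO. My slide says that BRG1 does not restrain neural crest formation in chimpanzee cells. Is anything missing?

That slide could mistake a dosing artifact for species biology. Your cells met the induction signal with BRG1 present. Leftover protein, or chromatin it had already arranged, could have steered the early choice, and a harvest blot cannot exclude either.

Repeat with ACBI1 added to pluripotency medium 24 hours before induction. At the switch, check spare wells for BRG1 loss and preserved OCT4 and NANOG. Keep dosing daily, alongside matched DMSO.

To locate the sensitive period, compare that arm with starts on days 0, 1, 2 and 3, all continued to harvest. Separately, wash pretreated wells on each of those days and verify that BRG1 returns. On days 6 and 9, count NGFR-positive cells lacking both SOX2 and PAX6, and repeat your qPCR. Expect any crest to be a minority.

The one-day lead comes from a single human line, so these arms must establish it for chimpanzee. ACBI1 also removes SMARCA2 and PBRM1, so confirm any effect with SMARCA4 knockdown started 72 hours ahead.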